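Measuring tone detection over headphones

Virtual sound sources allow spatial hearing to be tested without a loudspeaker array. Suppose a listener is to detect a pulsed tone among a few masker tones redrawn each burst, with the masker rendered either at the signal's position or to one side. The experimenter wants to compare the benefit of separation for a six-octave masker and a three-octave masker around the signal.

The usual shortcut adjusts one baseline by the density ratio, about 4 dB, which risks inaudible starting levels and understated release. In free field, with four 45-dB SPL tones and young, normal-hearing adults, the narrower range gives thresholds averaging about 20 dB higher. Check that figure before relying on it over headphones: interleave quiet, broad, narrow and density-matched broad conditions in a few listeners with co-located sources, accounting for matching's added level. By default, leave 20 dB spare, interleave ranges within listeners, and subtract each separated threshold from its own range's co-located threshold.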